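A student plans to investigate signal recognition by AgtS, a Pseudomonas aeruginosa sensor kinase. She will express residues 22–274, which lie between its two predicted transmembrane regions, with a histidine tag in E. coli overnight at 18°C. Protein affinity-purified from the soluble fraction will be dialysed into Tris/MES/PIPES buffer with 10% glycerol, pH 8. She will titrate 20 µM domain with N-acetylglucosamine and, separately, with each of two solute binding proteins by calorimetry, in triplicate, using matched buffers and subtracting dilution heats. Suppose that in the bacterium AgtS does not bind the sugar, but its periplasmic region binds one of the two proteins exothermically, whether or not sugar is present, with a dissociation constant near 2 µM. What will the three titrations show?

The obvious expectation is that only the partner protein will give a binding curve, since its interaction with AgtS needs no sugar.

This could fail if the isolated domain did not fold as it does in the periplasm. However, the construct spans the whole region between the membrane helices, such sensor domains commonly fold independently, and recovery from the soluble fraction after cool expression is encouraging. Nothing given suggests that binding requires the membrane. The concentration is also suitable: 20 µM domain divided by a 2 µM dissociation constant gives a c value of about 10, enough for a well-defined curve. Matched buffers and dilution subtraction take care of background heats from the glycerol.

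The straightforward expectation therefore holds. N-acetylglucosamine and the non-partner protein will each give only small, roughly constant heats, near zero after correction. The partner protein will give exothermic peaks that diminish as the domain saturates, fitting a dissociation constant of roughly 2 µM without any added sugar.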